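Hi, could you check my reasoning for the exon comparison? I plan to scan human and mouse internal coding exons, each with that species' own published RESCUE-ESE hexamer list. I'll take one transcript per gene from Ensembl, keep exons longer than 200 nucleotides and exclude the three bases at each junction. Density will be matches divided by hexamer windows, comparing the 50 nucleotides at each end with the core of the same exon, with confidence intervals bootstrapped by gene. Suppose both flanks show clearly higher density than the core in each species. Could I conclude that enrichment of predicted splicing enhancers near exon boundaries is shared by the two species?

For this conclusion to hold, we need the flanks and cores to be measured comparably, and the positional pattern not to have been built into the hexamer lists.

Circularity is the strongest candidate for trouble. If the hexamers had been chosen for being common near exon ends relative to exon centers, we would recover that pattern automatically. But RESCUE-ESE selects for enrichment in exons over introns, and in exons with weak splice sites over those with strong ones. Neither criterion requires a flank-to-core gradient, and a motif spread evenly along exons could satisfy both. Excluding three bases at each junction also removes the main exonic part of the splice-site consensus.

Could using different lists manufacture agreement? Lists of different sizes will give different baseline densities, so comparing absolute values across species would be awkward. Our comparison is within each exon, using the same list for flank and core, and we are asking only whether the direction is shared. Dividing by windows handles the unequal region lengths. Exons longer than 200 nucleotides leave at least 95 in the core after trimming and removing both flanks, so the regions never overlap. One transcript per gene limits duplicate counting, and bootstrapping by gene handles dependence among exons and overlapping hexamers.

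Base composition or codon usage could contribute, since these hexamers tend to be rich in A and G. That would matter if we claimed selection for enhancer function. For the claim that predicted enhancers are denser near boundaries, composition would be an explanation of the enrichment, which would still be there.

So yes, we can go ahead as planned. With that result, there is little risk in concluding that predicted splicing enhancers are enriched near the boundaries of these long internal coding exons in both human and mouse.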